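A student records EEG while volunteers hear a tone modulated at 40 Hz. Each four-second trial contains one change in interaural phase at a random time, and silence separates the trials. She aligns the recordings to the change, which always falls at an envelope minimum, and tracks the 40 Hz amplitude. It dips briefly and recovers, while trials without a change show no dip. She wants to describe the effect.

**1. When can phase switching make a 40 Hz amplitude misleading?**

The problem arises when switches repeat regularly and the modulation rate is an integer multiple of the switch rate. A harmonic of the switching response then shares the envelope response's frequency and may inflate the measured peak. In those designs, modulation near 80 Hz, where the harmonics have faded, gives a safer check of recording quality.

**2. Does that concern apply to her recordings?**

It does not, because each trial has a single, randomly timed change. There is no periodic train of switching responses to create a harmonic series. She has no reason to expect the increase associated with regular switching, or to alter her modulation rate.

**3. How should she analyze and interpret the dip?**

She should proceed as usual, expressing amplitude relative to the baseline before the change and comparing it with matching windows from unchanged trials. She can report its depth and recovery time as a brief suppression of the measured steady-state response following an isolated phase change.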